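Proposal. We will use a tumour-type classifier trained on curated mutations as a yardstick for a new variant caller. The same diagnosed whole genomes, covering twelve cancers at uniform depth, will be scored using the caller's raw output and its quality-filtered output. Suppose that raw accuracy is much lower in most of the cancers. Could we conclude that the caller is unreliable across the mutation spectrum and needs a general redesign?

Review. This infers the breadth of a fault from the breadth of its consequences. A narrow fault can have consequences everywhere if it is present in every sample. It probably does so by giving them all the same misleading feature, whereas dispersed errors leave each sample's own pattern visible.

Your twelve cancers share a caller, so one false substitution in one context could lower accuracy in most of them. The result would show that the rejected calls harm classification, but you might condemn the whole caller for a local defect.

A single artefact, such as a false substitution in guanine repeats, can account for about four-fifths of the drop. Evidence for that size is limited, and your caller's weak spot may lie elsewhere.

Before drawing a conclusion, set the 96-class spectrum of failed calls beside those of passing and training calls for each cancer. Take the classes in excess across unrelated cancers, inspect their flanking sequence, and remove them individually while leaving all other failed calls in place. Calculate the fraction of the gap that each closes. If one closes most of it in held-out tumours, and deleting as many other failed calls does not, direct the developers to that context. If none does, test cumulative removal before describing the problem as widespread.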